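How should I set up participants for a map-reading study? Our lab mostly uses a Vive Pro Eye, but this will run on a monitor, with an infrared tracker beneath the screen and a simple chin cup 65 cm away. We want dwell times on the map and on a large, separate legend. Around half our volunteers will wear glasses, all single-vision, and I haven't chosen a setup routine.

Best answer: Bifocals and progressives are the familiar worry, and your volunteers don't wear them.

Combining eyewear with a tracker also raises the question of whether one can physically disturb the other, since a displaced part can shade a light source unnoticed. On your Vive, frames can press the rubber flaps over the illuminators even while the picture looks fine, probably making some calibrations fail. There you would fold the flaps down and warm the headset to limit fog.

Those problems need rubber that the frames can reach and an enclosure around the eyes. Your illuminators sit across the desk, and the face is in open air, so neither precaution carries over. Seat people with their glasses on, centre their eyes in the camera's view, and run the manufacturer's normal calibration and validation.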